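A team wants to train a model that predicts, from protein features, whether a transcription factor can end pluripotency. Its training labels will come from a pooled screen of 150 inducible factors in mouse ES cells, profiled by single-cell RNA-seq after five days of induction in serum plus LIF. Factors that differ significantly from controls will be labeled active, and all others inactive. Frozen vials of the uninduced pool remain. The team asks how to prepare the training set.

1. What could make the proposed labels misleading?

Potent factors remodel expression within 12–24 hours, and their cells subsequently dwindle through slower division and increased death. By day 5, some will have too few cells to reach significance. The model would be taught that some of the strongest factors are inactive.

2. How should the team obtain better labels?

It should thaw the pool and harvest about 24 hours after induction, optionally sampling again near 72 hours for slower factors. After excluding the screened genes, it should measure each cell's distance from the control centroid in about 50 principal components and standardize against control distances. Factors passing a Mann–Whitney test at adjusted P < 0.01 at either time are labeled active if pluripotency genes also fall. Those with too few cells stay unlabeled.

3. What needs checking before training?

Support for this timing comes from a single cell background, so the team should retest dwindling factors individually. If "active" is meant to imply lasting commitment, it should also withdraw the inducer and profile at day 7.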